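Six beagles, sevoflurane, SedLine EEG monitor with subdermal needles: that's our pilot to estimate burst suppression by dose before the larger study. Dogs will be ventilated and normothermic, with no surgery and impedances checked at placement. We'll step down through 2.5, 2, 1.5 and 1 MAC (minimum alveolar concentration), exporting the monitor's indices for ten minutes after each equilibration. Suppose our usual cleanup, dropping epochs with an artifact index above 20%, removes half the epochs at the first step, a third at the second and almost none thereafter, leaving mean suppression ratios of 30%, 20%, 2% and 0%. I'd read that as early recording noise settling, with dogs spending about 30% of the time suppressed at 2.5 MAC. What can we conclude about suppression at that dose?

Ventilation, normothermia and the absence of surgery remove several competing influences on the EEG, and good impedances argue against poor initial contact. Noise could still settle with time, but because you always step downward, the earliest recordings are also the deepest. Your losses fit a dose effect just as well as a time effect.

Which is more plausible? Movement and muscle activity should increase as the dogs lighten, yet that is when your artifact disappears. Needle settling would have to persist through two equilibrations. Meanwhile, rejection closely tracks suppression itself. An algorithm designed for humans might flag nearly flat canine EEG, the ECG showing through it, or abrupt bursts as artifact. If so, your cleanup removes epochs according to the very thing you are measuring.

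That could matter a great deal. With half the epochs averaging 30% and the rest anywhere from 0% to 100%, the overall mean could lie between 15% and 65%. Rejecting flat stretches would make 30% too low, while rejecting bursts could make it too high. Even those bounds are approximate, because the suppression ratio uses a running window that may include flagged signal. Simply restoring the dropped values would not help, since the monitor may have miscalculated them.

You could therefore conclude that the monitor detects substantial suppression at 2.5 MAC, but not that it occupies 30% of the time, or even that it exceeds suppression at 2 MAC.

Record the raw EEG alongside the indices, and have suppression scored across each full ten minutes, blind to dose and including flagged epochs unless the trace is truly unreadable. Use that estimate to design the larger study.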